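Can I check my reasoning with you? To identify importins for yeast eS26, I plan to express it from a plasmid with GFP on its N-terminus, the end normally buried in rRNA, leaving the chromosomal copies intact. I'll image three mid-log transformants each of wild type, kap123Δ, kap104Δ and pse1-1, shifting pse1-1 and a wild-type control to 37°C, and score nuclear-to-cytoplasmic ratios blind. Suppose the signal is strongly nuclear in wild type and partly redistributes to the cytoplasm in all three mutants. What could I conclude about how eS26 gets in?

Putting GFP on the end that is normally buried in rRNA should largely keep the fusion out of ribosomes, and here that helps. Assembled eS26 would end up in the cytoplasm and mask an import defect, whereas an unassembled fusion can stay where its importins deliver it. The chromosomal copies keep ribosome production going meanwhile.

Could GFP also cover an importin-binding site, so that you're following a different route? If it seriously blocked binding, I'd expect poor nuclear accumulation in wild type, and yours is strong. At roughly 40 kDa the fusion might diffuse in slowly and be retained, but that wouldn't readily explain its sensitivity to importin mutations. To mislead you, the tag would have to create a dependence on these receptors, yet GFP has no import signal of its own, and Kap123 and Pse1 are ordinary carriers of ribosomal proteins. So I'm comfortable attributing the targeting to eS26.

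Then the shift in each mutant, measured against wild type at the matching temperature, says that each receptor is needed for fully efficient nuclear accumulation. Partial redistribution is what I'd expect if the remaining receptors carry some of the load when one is lost.

You can conclude that eS26 import is receptor-mediated, with Kap123, Kap104 and Pse1 all contributing, most likely through overlapping routes. Imaging identifies that dependence in cells; saying that each binds eS26 directly would take a binding assay with purified proteins.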